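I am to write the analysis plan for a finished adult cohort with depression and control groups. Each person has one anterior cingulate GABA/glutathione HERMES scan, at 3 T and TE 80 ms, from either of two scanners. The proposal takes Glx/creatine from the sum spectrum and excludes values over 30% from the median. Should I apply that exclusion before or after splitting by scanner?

A fixed cutoff presumes that I know how widely ordinary readings scatter. If the method adds error, the rule discards ordinary people, and does so selectively when error follows recording quality. With a coefficient of variation near 19–25%, I could lose many valid participants and distort the group comparison.

So the spectrum choice comes first. Although nothing is subtracted, adult sum Glx can scatter more than GABA difference Glx and depend on linewidth, perhaps owing to overlapping peaks. Neither reliably ranks people as short-TE PRESS would, however I rescale.

I will replace the cutoff with spectral quality criteria, prespecify the difference estimate with the sum as a sensitivity analysis, and label Glx exploratory. Other groups' results are mixed, so before unblinding I will check variation, linewidth correlations and frequency drift for each scanner. The comparison will adjust for linewidth and scanner.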